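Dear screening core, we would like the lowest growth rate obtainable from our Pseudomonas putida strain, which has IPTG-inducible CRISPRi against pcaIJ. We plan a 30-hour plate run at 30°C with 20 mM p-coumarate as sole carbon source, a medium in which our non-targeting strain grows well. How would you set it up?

Aromatic toxicity is the usual concern, but your control's healthy growth answers that. We are more interested in the fact that your treatment penalises cells in proportion to how well it works. Cultures under such pressure tend to fill with whichever members evade it. Yeast kept under continuous Cas9 cutting, for instance, leave survivors that have mostly lost Cas9, probably because those that keep cutting die.

Your evaders may simply be weakly repressed cells. Given IPTG during lag, they could take over and make the guide look mediocre, although that explanation is unproven.

For this target, induction in early exponential growth can give a minimum rate nearly twofold lower than induction at inoculation. We would start 180 µL cultures uninduced and read every 15 minutes, with a few wells induced immediately for comparison. Once ln(OD) rises linearly, we would add 20 µL of 2.5 mM IPTG, leaving more than three doublings before the plateau for existing enzyme to dilute away.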